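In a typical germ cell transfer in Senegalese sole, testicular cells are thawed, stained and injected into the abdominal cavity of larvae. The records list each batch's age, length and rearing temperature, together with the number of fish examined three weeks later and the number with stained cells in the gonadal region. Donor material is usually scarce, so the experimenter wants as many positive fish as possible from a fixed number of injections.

Each positive arises when a larva both survives and incorporates donor cells, so expected positives = injections × survival × incorporation. Immature immunity suggests injecting as early as possible. However, incorporation rises to roughly a quarter as metamorphosis starts, from a tenth or less, and then falls back. Waiting for that stage does not evidently reduce survival, so the product peaks there too. Therefore, stage larvae daily and inject at metamorphic onset, near day 10 and 5.2 mm at 22 °C. The exact peak is uncertain, and testing adjacent days can refine it.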